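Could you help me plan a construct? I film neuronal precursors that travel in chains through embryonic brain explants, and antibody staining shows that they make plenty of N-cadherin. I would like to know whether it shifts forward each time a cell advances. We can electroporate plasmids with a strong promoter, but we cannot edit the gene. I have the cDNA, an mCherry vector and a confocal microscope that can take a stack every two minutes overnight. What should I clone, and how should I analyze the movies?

The usual choice is to tag the whole cadherin, but an excess of it can stop migration. Removing only the adhesive region is also unsafe. A cadherin that keeps its tail but cannot adhere resembles a dominant negative, probably because it takes catenins from the native protein. Your cells could look healthy and polarized yet go nowhere.

Remove the tail as well. The remaining protein can report position by pairing sideways with native N-cadherin.

1. Retain the signal peptide, prodomain and first extracellular repeat, EC1.
2. Delete EC2 through EC4, with the aim of preventing binding between cells.
3. Retain EC5, the transmembrane segment and the few charged residues just inside it.
4. Put mCherry in place of all the remaining tail. This is the step you must not skip.
5. Compare your brightest cells with unlabeled neighbors for departure, chain formation, speed and direction. Electroporate separate explants with an ectodomain-deleted, tail-bearing dominant negative to show that you can detect disruption. Tolerance of a brief induction does not guarantee tolerance of a continuously active promoter.
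6. Confirm colocalization and co-immunoprecipitation with full-length N-cadherin carrying another tag. Counterstain the membrane to distinguish surface clusters from Golgi and vesicles.
7. Split each cell into front, middle and rear thirds, and divide the fluorescence in each by the cell total. Keep resting and elongating phases separate, since pooling would blur a forward shift.
8. To see whether clusters actually travel, swap in a photoconvertible protein, convert a small patch and follow it through one advance.

Support for this design comes from limited imaging of one cell type, and the tail's risk is inferred from the dominant negative, so your controls matter. Compare the pattern with your antibody staining too, because it may not fully match the native distribution. Do not use the construct for rescue or to study regulation through the tail.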